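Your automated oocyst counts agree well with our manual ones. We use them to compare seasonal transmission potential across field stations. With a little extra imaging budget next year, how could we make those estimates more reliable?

I'd spend it on imaging salivary gland sporozoites. Your oocyst counts measure infection well, but established infections can still fail in the heat. For falciparum in Anopheles gambiae, nearly all reach the glands at moderate temperatures but far fewer above about 28 °C, so oocysts can overstate hot season potential severalfold. That threshold may differ with local mosquitoes and fluctuating temperatures.

At each station and season, dissect about 30 mosquitoes at each of three ages, say days 10, 14 and 18 after feeding, sampling later in cool weather until prevalence levels off. Divide that plateau by oocyst prevalence to get a local conversion factor for your counts. Phase contrast is enough to score prevalence. Spread the effort across at least three independent feeds, and log cage temperature and daily deaths, since transmission depends on surviving until sporozoites arrive.

If dissection time is short, use head and thorax CSP ELISA, checked against a few imaged glands. It is also worth extracting oocyst diameters from your existing images, which gives a nearly free indication of slowed development among guts of the same age.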